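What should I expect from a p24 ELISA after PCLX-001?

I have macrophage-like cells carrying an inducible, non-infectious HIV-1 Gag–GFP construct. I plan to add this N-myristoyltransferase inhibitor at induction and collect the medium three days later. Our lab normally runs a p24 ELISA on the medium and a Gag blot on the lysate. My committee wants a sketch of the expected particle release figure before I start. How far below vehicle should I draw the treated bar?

Best answer: Draw the ELISA bar above vehicle, at roughly threefold, and add a panel showing pelleted Gag falling to little or nothing.

Budding needs myristoylation, but Gag that cannot assemble can apparently still leave the cell in soluble form. The ELISA counts both soluble and particle-associated antigen, so your usual pair of assays could suggest better budding when it has actually stopped. Measure the particles separately.

1. Find a dose that lowers incorporation of a clickable myristate analog without lowering viability, because dying cells also release Gag. Try around 1 µM, bearing in mind that twice as much can be toxic.
2. Clear the medium at 3,000 g for 10 minutes. Save an aliquot for ELISA and label that axis "total supernatant p24".
3. Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal proportions of each pellet for Gag, and blot the lysates too.
4. Divide treated by matched vehicle for total, pelleted and cellular Gag. A higher total, a weaker pellet and steady cellular Gag point to blocked assembly with soluble release.

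If a pellet is empty, spike a treated sample with vehicle supernatant before spinning, which should restore the band. Adding 1% NP-40 before the spin tests whether pelleting depends on membranes. A proteasome inhibitor tests whether degradation explains the loss, though I would not expect it to restore particles. By imaging, look for the loss of Gag clusters that colocalize with CD81.

The threefold estimate rests on one engineered, protease-deficient line. Soluble release is an inference and its route is unknown, so assay the layer above the cushion to confirm it. Don't assume the same rise in infected primary macrophages, which can hold less Gag after treatment, or with myristoylation-site mutants or other assembly inhibitors.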